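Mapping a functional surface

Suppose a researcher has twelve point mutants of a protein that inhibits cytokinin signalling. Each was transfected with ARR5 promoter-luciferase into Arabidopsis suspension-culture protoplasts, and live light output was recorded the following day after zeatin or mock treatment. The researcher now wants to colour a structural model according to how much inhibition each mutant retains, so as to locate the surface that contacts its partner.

Such a map requires a response large enough to inhibit. Overnight incubation raises background luminescence and hides most induction, and the reporter alone responds weakly anyway, so active and inactive mutants look alike. Repeat the measurements with 1 µg ARR2 plasmid per 200,000 protoplasts. Begin reading six hours after transfection, treat at seven and finish at seventeen. With S defined as the post-treatment curve area for zeatin minus mock, map 1 − S(ARR2 plus mutant)/S(ARR2). Confirm mutant expression, and check that an ARR22 titration reveals partial inhibition before interpreting intermediate values.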